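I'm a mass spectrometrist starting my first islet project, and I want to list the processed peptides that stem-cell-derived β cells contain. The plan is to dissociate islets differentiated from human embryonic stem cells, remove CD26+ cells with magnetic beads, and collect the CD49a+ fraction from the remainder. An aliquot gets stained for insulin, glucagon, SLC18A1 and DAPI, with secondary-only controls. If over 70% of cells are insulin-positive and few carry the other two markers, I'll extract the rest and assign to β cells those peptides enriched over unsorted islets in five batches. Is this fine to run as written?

The sort is sensible, since CD26 depletion removes mostly α-like cells and CD49a enriches β cells. Glucagon staining catches residual α and many polyhormonal cells, while SLC18A1 catches the enterochromaffin-like cells common in these cultures. Those contaminants are covered, so what concerns me is the remainder, up to 30%, that your panel could leave unnamed.

If β cells go from around 40% to 75%, their peptides are enriched only about 1.9-fold. Any other cell that survives the sort equally well gains the same factor, simply because its competitors were removed. A population going from 3% to 6% would pass your enrichment test, and endocrine cells store so much peptide that you would readily detect it. Five batches would reproduce that bias faithfully.

The obvious candidate is the δ cell. These differentiations make somatostatin-positive cells, which are close relatives of β cells, and I would not count on either bead step to exclude them. They would generally lack glucagon and SLC18A1, and some also contain insulin, so they could even sit within your 70%. Stromal cells can carry CD49a too, but they have no comparable peptide stores and matter much less. With δ cells, you could assign somatostatin-14, somatostatin-28 and other products to β cells while passing every check. Results differ between labs, so I can't be sure they will co-enrich in your line, but the risk is substantial and the present design cannot reveal it.

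I would keep the sort but make one change before running it: add somatostatin to the insulin co-stain, on both sorted and unsorted aliquots from each batch. If somatostatin-positive cells are clearly depleted while β cells rise, your assignment rule is reasonable. If they persist or increase, report the list as peptides of a β-enriched fraction, and call an individual peptide β-derived only after localising it to insulin-positive, somatostatin-negative cells.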